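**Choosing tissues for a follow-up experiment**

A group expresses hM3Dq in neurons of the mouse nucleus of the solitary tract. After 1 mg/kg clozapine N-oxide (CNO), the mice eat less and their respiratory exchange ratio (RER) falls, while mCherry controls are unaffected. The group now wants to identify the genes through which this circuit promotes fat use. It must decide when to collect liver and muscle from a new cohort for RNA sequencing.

The detail that matters is the single dose of 1 mg/kg. Although customary, it can excite brainstem neurons enough to produce a torpor-like state, in which mice cool, barely eat and live on fat. Sequencing would then capture general metabolic suppression alongside any specific fuel programme. The mCherry controls cannot reveal this, because the targeted neurons themselves cause it.

Settle the dose before the collection time. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, taking body temperature beforehand and at 2 and 24 hours. From gas exchange in ml/h, calculate expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000. Plot it hourly, since daily means conceal brief dips.

Select the lowest dose that reduces RER while preserving expenditure and temperature. This may be near 0.03 mg/kg, although each preparation needs its own titration. Confirm that RER still falls relative to vehicle with food removed, then collect tissues during that fall. If every effective dose suppresses metabolism, the expression changes cannot be assigned to fuel selection alone.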